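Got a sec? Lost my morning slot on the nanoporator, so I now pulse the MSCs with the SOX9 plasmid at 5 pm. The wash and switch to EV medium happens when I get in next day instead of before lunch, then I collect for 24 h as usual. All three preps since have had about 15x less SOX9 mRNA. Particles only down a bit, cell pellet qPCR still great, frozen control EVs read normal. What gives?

You're most likely pouring your best vesicles away with the morning wash. In nanoporated MSCs, EV mRNA can peak around 8 h, as early as cellular mRNA, and then fall quickly. That's now about 1 am, so the overnight medium catches what you used to collect. The cells still contain transcript and keep shedding poorly loaded particles, which fits your pellet qPCR and counts, and the frozen control clears the assay.

Restore your old interval between pulse and wash, even if that means an evening medium change, then harvest around 9 am, 16 h after the pulse. That should cover peak loading and peak particle release (around 12 h), while a full 24 h tends to add poorly loaded EVs. If you can't stay, wash after a short recovery, once the cells are firmly attached, and leave them in EV medium overnight. Check viability the first time, and use DNase and a no-RT control because plasmid carryover may change.

To confirm it, keep the late schedule for one dish and save its overnight medium. Isolate EVs from that and the following 24 h collection, then compare total SOX9 copies. Don't use copies per particle if the overnight medium contains serum, which brings its own particles. I'd expect most of the missing message in the overnight fraction. Timing may differ with your cargo and device, so this also checks whether 16 h is long enough.

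If both fractions are low, check whether the cells are more confluent or waiting longer in buffer before the 5 pm pulse, and borrow one morning slot for a direct comparison.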